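Extra plasmid DNA often fails to coax more protein from primary blood vessel cells. They probably recognise the DNA as an intruder and suppress the gene it carries, so the delivery itself helps make them look unproductive.

Drugs used to freeze ribosomes in place can backfire too. A strong, prolonged dose can weaken the signal from a ribosome's partner protein, probably because cells respond by halting new translation. Both procedures become stimuli in their own right.

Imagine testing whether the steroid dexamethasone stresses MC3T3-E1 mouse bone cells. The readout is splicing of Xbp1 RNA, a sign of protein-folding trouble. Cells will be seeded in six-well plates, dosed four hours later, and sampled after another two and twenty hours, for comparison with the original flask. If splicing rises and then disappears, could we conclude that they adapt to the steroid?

Here, too, a preparatory act comes just before the observation and can supply its own response. Seeding takes the place of DNA delivery or ribosome freezing, while the steroid gets the credit. The early reading will be inflated, and recovery from seeding could be mistaken for adaptation.

In fact, replating alone makes these cells splice Xbp1, peaking around six hours and fading to baseline by 24, which matches both sampling times. The response tracks their spreading, and avoiding the detaching enzyme trypsin does not prevent it. To test the steroid, seed at least a day before dosing, keep the cultures subconfluent, and harvest solvent-only wells alongside treated ones at each time.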